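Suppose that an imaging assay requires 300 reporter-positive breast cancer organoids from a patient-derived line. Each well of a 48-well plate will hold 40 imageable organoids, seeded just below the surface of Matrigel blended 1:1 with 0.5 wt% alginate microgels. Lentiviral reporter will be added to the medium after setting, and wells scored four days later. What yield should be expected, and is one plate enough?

The calculation needs a delivery efficiency for a composite, and the handiest figures belong to its separate constituents. Such figures do not necessarily transfer. Transport depends on the structure and surfaces of the finished material, which neither ingredient alone represents.

Borrowing from pure Matrigel, and taking bulk alginate's small pores as confirmation, a planner might allow 5% at best. That gives two positive organoids per well and demands 150 wells. The assay would seem to need four plates.

In fact, this composite permits labeling of nearly 90% of organoids after gelation. The figure is empirical, and the proposed explanations, large pores or little protein binding in dilute alginate, remain unproven. Divide the number required by the product of organoids per well and positive fraction. A starting fraction of 0.8 gives 300/(40 × 0.8), or ten wells after rounding up, which fits easily on one plate. First run a small dose and exposure pilot with pure Matrigel, suspension-transduced and vector-free controls, then replace 0.8 with the fraction that it yields.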